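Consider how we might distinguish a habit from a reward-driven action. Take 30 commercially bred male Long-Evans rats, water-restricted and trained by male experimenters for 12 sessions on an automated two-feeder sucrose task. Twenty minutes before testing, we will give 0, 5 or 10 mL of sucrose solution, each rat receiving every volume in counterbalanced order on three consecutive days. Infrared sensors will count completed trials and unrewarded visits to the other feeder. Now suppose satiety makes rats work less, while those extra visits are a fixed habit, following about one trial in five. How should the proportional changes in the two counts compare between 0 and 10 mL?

Let's write extra visits as completed trials multiplied by the chance of a visit per trial. A fixed habit holds that chance near 0.2, but satiety reduces the opportunities to express it. With illustrative numbers, 200 trials falling to 140 would take visits from about 40 to 28, a 30% drop in each.

Could the preload wear off or stop the rats working altogether? Ten millilitres is roughly a third of a rat's normal daily water intake, so it should still matter after twenty minutes without ending a restricted rat's interest. Any change in its strength would affect both counts together anyway.

We might also wonder about experimenter sex, supplier or season. These could shift baseline performance, but to create a prefeeding effect they would have to track volume within each rat. They are essentially constant over three days, and counterbalancing spreads day effects across volumes.

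We should therefore expect both counts to fall by about the same proportion between 0 and 10 mL, with the absolute drop in visits about one fifth of that in trials. The habit shows up as a steady 0.2 visits per trial, so a falling raw count would not show that the visits are reward-driven.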